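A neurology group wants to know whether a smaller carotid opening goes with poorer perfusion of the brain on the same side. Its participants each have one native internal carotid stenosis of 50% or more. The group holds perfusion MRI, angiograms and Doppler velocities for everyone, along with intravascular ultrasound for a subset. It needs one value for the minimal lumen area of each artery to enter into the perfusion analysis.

Begin with how the signal arises. Mean velocity equals flow divided by area, so a smaller opening produces a faster jet if flow is unchanged. Viscous resistance suggests that lengthening the narrowing should reduce flow and slow the jet. Patients show the reverse: from about 7 mm, longer lesions have higher velocities at the same area. The mechanism is unproven, so the next step is empirical.

Let L be length in millimetres and A be minimal area in mm². Peak-systolic and end-diastolic velocities in m/s roughly follow these relations:

PSV = 0.31 × L/A + 2.02

EDV = 0.12 × L/A + 0.63

Velocity therefore reflects a ratio. Using it as a stand-in for area would label long lesions too tight and could credit area with perfusion differences that belong to length. Subtracting each intercept and solving gives:

A = 0.31 × L/(PSV − 2.02)

A = 0.12 × L/(EDV − 0.63)

1. Exclude stents, near-occlusion, heavy calcification and contralateral stenosis of at least 50%.
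2. Record the highest PSV and EDV.
3. Measure the whole narrowing angiographically, in diastole, in its longest projection. Flag lengths below about 7 mm.
4. Solve both equations and revisit any marked disagreement. Velocities of 2.95 and 0.99 m/s give 5 mm² at 15 mm, but 7 mm² at 21 mm.
5. Drop velocities at or below the intercepts, expecting to lose a quarter or more of lesions. Distrust values just above them, and reject areas larger than the normal distal lumen.
6. Because evidence across laboratories is mixed, refit against L/A using the intravascular areas and retest the cutoff. In held-out patients, confirm that the model outperforms velocity alone and that errors no longer drift with length.
7. Enter the areas into the perfusion analysis as rough estimates, since inverting a noisy regression can exaggerate differences.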